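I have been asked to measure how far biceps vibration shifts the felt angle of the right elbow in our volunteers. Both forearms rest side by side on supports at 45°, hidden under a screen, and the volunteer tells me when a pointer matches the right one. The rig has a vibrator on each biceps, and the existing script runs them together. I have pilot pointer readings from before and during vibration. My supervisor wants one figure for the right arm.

The left arm gives no response, but I cannot ignore it. With parallel forearms, vibrating it too should shrink the right arm's extension illusion by about 2–3°, or a fifth, probably because the brain partly compares the two spindle signals. Our script would therefore give a low figure.

I will cross left vibration, on or off, with the left forearm parallel or rotated outward 90° at the same elevation, which should largely remove its influence. Each condition gets at least three randomised repeats.

Trials will start with a three-second flexor contraction of both arms at 30–50% effort, at the test angle. I will take a baseline, vibrate for 30 seconds at 70–80 Hz and about 1 mm, and take another reading with vibration running. Rests must last until baselines recover.

Using angles above horizontal, the illusion is baseline minus vibrated reading. I will report the right-only illusion, then test whether right-only minus both-arm illusion is larger in the parallel posture. The expected size rests on little evidence, so I need that check on our own rig.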